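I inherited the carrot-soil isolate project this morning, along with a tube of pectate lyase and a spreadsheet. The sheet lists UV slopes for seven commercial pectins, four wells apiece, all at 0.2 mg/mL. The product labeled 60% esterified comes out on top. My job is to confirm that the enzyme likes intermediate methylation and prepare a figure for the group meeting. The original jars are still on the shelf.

What else distinguishes that winning jar? It could hold shorter chains, and length can predict lyase rates better than methylation does. That link is only correlational and does not hold for every enzyme, so I need my own estimate.

My twenty-eight wells amount to just seven substrates. I could compare only those of matching size, but I would rather build up to about fifteen, with polygalacturonic acid and several products of overlapping methylation. Rhamnogalacturonans stay out because their backbone differs.

Everything goes onto the size-exclusion column, calibrated with pullulan. I want apparent number-average molecular weight (Mn) and a look at any broad or low-mass peaks. I also need colorimetric galacturonic acid (GalA), plus methanol and acetate after saponification. Expressed as molar percentages of GalA, those give me methylation (DM) and acetylation (DA) without trusting labels.

Then I will repeat the initial rates at 235 nm, using 0.5 mg/mL, pH 8 and 1 mM calcium. With predictors scaled as z = (value − mean)/SD, my model is:

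rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

An intermediate optimum needs a negative b2 with Mn in the model, and I want to see how the size effect compares. DA goes first if I run short of substrates, particularly if it stays under about 4%. If DM tracks Mn closely, I need other products to separate them. I will also remove each pectin in turn, in case one jar carries the conclusion.

The old concentration bothers me too. Methylation often acts mainly on Km, with less effect on Vmax, so a dilute winner could tie or lose at higher loading. I will take three similarly high-Mn pectins near 0, 55 and 80% DM through 0.01–2 mg/mL, fit v = Vmax·S/(Km + S), and compare Km and Vmax/Km. Curves nowhere near saturation get only an initial slope. If rates fall at the top, I should check for calcium-induced thickening.

The figure will show activity against measured DM, annotated with Mn and concentration. I will call the optimum confirmed only if the adjusted fit and the kinetics agree, and I can say nothing about methyl group spacing.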